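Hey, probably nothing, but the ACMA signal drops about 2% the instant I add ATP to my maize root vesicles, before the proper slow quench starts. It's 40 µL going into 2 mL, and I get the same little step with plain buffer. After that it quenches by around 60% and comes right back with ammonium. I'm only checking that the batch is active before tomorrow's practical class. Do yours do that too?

That little step is normal, and anyone adding that volume should see it. Putting 40 µL into 2 mL dilutes the ACMA by about 2%, and getting the same drop with plain buffer confirms it. A slow 60% quench that reverses with ammonium shows that the vesicles are sealed and pumping protons well, so your batch is ready for the class.

For tomorrow, have the students take the reading just after the ATP addition as 100% and measure the initial slope and total quench from there. The ammonium addition dilutes the dye slightly too, so recovery may finish just short of that level. Someone is bound to ask about the step, and your buffer control makes a nice demonstration.

Keep the vesicles at −80°C in single-use aliquots if they are already frozen, or snap-freeze them today, and thaw them on ice shortly before use. Stick with today's amount of protein and the same ATP stock, and let the assay buffer reach room temperature, since cold buffer slows pumping. Keep the ACMA in the dark, and save today's trace so that any group whose run goes wrong still has something to analyse.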